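How much does a successful control say about a weaker sample? The inhibitor PR-957 is used to measure the activity due to the proteasome subunit β5i. A minimal dose established on a sensitive proteasome subtype only partly blocks a less sensitive one, so some β5i activity gets credited to another subunit.

Similarly, the antibody MEM154 identifies one variant of an immune receptor on donor cells. Engineered cells with that variant can stain poorly and be assigned the other, probably because they carry fewer receptors. Both tests inherit their settings from a responsive target and undercount a less responsive one.

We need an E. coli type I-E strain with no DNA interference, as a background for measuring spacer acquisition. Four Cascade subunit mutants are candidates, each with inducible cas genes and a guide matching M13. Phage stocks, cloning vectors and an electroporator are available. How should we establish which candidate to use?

This choice rests on a negative, so a test that registers only vigorous responses could approve the wrong strain. The intact system corresponds to the sensitive subtype or donor cell, and a leaky mutant to the overlooked target. Its remaining interference could then distort the acquisition measurements.

The analogies cannot choose the assay. Limited evidence from this system shows that plaques can miss weak interference which transformation detects, even though the parent's effect on phage is far greater.

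1. Build compatible empty, target and escape-mutant plasmids, giving the target a functional PAM.
2. Induce candidates, parent and no-spacer cells before making them competent.
3. Electroporate about 10 ng of each plasmid, using three independent batches.
4. Calculate log10(empty/target efficiency), minus the no-spacer value. The parent should score near 2, and escape should resemble empty.
5. Choose a candidate whose confidence interval includes zero and excludes 0.5, a provisional margin of about threefold.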